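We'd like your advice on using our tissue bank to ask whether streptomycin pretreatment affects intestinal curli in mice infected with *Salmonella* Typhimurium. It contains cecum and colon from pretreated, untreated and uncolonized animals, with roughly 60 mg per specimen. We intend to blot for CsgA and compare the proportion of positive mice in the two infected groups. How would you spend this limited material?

Curli-containing tissue can lack a monomer band. After one formic acid treatment, infected mouse colon leaves anti-curli signal in the well even though purified standards give bands, so your proportions could come out too low.

Use 50 mg per specimen, and take every washed SDS-insoluble pellet through 90% formic acid, freezing and lyophilization three times. Blot the wells too, with uncolonized tissue alongside, and treat well-only signal as inconclusive. Blank lanes cannot separate absence from low abundance or poor recovery, so label them "CsgA not detected" and compare the groups on detection rate.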